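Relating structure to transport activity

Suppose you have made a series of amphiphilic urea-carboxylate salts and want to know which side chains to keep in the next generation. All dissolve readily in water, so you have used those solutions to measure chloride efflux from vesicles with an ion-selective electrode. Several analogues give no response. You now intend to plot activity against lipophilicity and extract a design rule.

A design rule is only as sound as its zeros. Salts of this kind self-associate, and one that shows no significant transport from plain water may give measurable efflux from DMSO. Plotting the present data could therefore blame a side chain for an effect of delivery. Above all, retest the negatives from DMSO, and use it as the starting solvent for the whole series.

First, dissolve each analogue at 5 mM in neat DMSO. Transfer it to the stirred vesicles with no intermediate dilution in water or buffer.

Second, dose at 10 mol% relative to lipid. The volume needed is (mol%/100) × lipid concentration × suspension volume / stock concentration. Thus 5 mL of 1 mM lipid takes 100 µL, giving roughly 2% DMSO.

Third, build a dose series by adjusting volume, as altering the stock concentration may alter aggregation. Pair each volume with a DMSO blank, and let solvent leakage set the ceiling. Explore the upper range, since modest transporters can require more than 15 mol%. Fit blank-corrected efflux at 270 seconds to the Hill equation to obtain the dose for 50% efflux.

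Fourth, examine mixtures separately. Racemates can aggregate even in concentrated DMSO and underperform the better enantiomer. Large aggregates show up as missing signal in quantitative proton NMR, run at stock concentration against an internal standard.

Fifth, verify the solvent choice, which rests on one compound family and has mixed support elsewhere. Some compounds are about equally potent from 95:5 water/ethanol and DMSO in pH-gradient assays, and why this differs from the electrode behaviour is unknown. Run representative analogues from water, water/ethanol and DMSO with assay, dose and vesicle batch held constant. Any difference surviving blank subtraction indicates dependence on delivery.

Finally, draw the plot from consistently prepared stocks, giving their solvent and concentration. If the next generation must be delivered in water, test that formulation as well.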